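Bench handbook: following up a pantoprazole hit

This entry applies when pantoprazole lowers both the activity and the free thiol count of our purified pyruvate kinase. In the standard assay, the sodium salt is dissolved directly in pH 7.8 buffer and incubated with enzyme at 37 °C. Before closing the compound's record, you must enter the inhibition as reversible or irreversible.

1. Check for acid exposure. Without it, the expected disulfide may give way to a DTT-resistant bond, tentatively between sulfur and benzimidazole C2.
2. Add 5 mM DTT midway through inactivation, keeping a DTT-free control. Only rising activity shows reversal, because quenching free drug produces a plateau.
3. Count thiols before and 15 minutes after addition. Spin, desalt and remeasure protein, since precipitation and DTT distort counts.
4. Enter "irreversible by DTT" if neither recovers. Test each enzyme separately, as little is known about how widely this occurs.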